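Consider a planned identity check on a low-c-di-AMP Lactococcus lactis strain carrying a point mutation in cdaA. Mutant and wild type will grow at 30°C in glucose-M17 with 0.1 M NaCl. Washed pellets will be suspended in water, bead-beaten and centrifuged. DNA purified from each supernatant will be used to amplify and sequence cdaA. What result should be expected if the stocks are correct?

Cells are passing from a sheltered culture into a harsh treatment, and tolerance acquired beforehand can travel with them. Indeed, glucose-M17 and added salt can keep such mutants from bursting in water. An experiment on their fragility would need final growth in unsalted glucose-yeast extract broth, with salted cultures serving only to show rescue.

That protection may well occur here, but it misleads only when the answer depends on water breaking the cells. The beads break both strains mechanically, and a gene reads the same however readily its owner bursts.

Both preparations should therefore yield a PCR product, with the expected substitution in the mutant alone. Keep the protective medium, extract as planned, and align the two reads to confirm the stock.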